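What else leaves with the piece you delete? Cutting a flexible loop from a DNA polymerase can cripple it merely because the cut includes one DNA-contacting residue at the edge. A deletion sparing that residue leaves the enzyme active. An alteration that takes two functions makes the intended one look too important.

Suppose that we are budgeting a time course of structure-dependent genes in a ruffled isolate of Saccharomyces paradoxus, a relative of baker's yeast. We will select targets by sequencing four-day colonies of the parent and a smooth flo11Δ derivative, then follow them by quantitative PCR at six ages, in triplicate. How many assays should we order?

The order depends on a list drawn from one deletion, which will include the effects of every function lost. Ruffling corresponds to the loop, and the edge residue may be signalling by Flo11. In baker's yeast, deleting FLO11 alters many genes, including its own regulators, probably through feedback, while smoothness alone can alter few. This is only a suspicion in S. paradoxus, but most of our assays could end up tracking Flo11 loss. Unlike the polymerase remedy, ours uses a different gene instead of a shorter cut.

1. Before ordering, make two independent cis3Δ isolates. If they remain ruffled, try other structural genes.
2. Sequence them beside the parent and flo11Δ, and confirm that FLO11 expression largely persists.
3. Order assays only for genes that change comparably in all the smooth strains.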